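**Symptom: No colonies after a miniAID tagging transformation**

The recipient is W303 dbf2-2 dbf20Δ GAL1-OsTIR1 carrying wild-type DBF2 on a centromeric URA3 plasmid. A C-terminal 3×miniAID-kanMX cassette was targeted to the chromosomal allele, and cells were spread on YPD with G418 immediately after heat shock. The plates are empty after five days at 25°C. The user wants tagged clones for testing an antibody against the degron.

**Diagnosis:** Uninduced tags are lethal when dbf2-2 is the only source of this kinase activity. In that case, one miniAID repeat fails just as three do, and the bypass CDC14-TAB6-1 must be introduced first. This recipient has wild-type DBF2 on a plasmid, so it needs no bypass. Immediate selection probably left too little time to express G418 resistance.

**Action:** Repeat the transformation, allowing three to four hours of recovery in YPD at 25°C. Include a positive transformation control. Confirm chromosomal integration by junction PCR, and maintain the plasmid on medium lacking uracil.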